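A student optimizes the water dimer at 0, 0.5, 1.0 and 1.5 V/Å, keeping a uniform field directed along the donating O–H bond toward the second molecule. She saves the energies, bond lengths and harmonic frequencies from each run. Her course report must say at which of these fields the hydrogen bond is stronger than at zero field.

1. Can the H···O length answer her question?

No. It can remain nearly constant while the molecules bind more tightly.

2. What should she report?

She should compare D(F) = 2E_water(F) − E_dimer(F) with D(0), optimizing the lone molecule in each field with its dipole aligned. Otherwise, its own field stabilization counts as binding.

3. Does a red-shifted donor stretch prove strengthening?

No. It offers qualitative support above about 0.5 V/Å, but near that field it can accompany marginally weaker binding. She should claim strengthening only where D exceeds D(0).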